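A target can seem immune to a chemical that never gets near it. Spectroscopists meet this when boosting magnetic resonance signals from fungal walls with a dissolved radical. Soaking can achieve nothing, whereas grinding the fungus in the solution works, probably by bringing the radical close to tightly packed polymers. Only the wall's own signal shows success.

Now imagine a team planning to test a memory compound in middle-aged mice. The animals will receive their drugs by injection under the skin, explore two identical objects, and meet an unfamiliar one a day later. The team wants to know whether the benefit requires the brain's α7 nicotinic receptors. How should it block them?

Once again the chemical starts on the wrong side of an obstacle, so a lack of effect could mean a lack of contact. The blocker corresponds to the radical, and the blood-brain barrier to the dense wall. Memory could keep improving through unblocked receptors, and the true mechanism would be discarded.

Since a living brain must stay intact, the remedy here is to select a blocker by the share of brain receptors it occupies. The familiar choice, methyllycaconitine, may occupy only about 16% at 10 mg/kg, too little for a failure to mean much. NS-6740 can reach about 98% at that dose. Experience varies among laboratories, so the team should measure occupancy in separate mice on its own schedule, then give the verified blocker ten minutes before a low, effective dose of compound, alongside a blocker-only group.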